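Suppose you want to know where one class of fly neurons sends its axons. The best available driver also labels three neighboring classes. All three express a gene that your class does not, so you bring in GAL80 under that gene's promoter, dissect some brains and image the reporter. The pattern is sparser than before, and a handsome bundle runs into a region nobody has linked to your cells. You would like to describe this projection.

Notice that all we know about the new pattern is that it is sparser. It would look sparser if only one of the three neighbors had gone dark. A whole class can express the native gene and remain labeled, probably because the amounts of GAL80 and GAL4 differ between cells. Your handsome bundle might belong to that class.

So you still have four candidates, and you dismiss one only when counterstained brains show its somata without reporter. There is too little evidence to give you a general failure rate, which is why you must look at your own genotype. Go through each brain and name the labeled cell bodies by position and marker. Wherever a neighbor persists, account for its known branches first. What remains is tentatively yours.

That reasoning requires neighbors whose anatomy you know and can distinguish. If two labeled classes share the bundle, leave it unassigned. Then take an independent, narrower driver, check what it labels, and see whether the fibers really enter that region or stop short.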